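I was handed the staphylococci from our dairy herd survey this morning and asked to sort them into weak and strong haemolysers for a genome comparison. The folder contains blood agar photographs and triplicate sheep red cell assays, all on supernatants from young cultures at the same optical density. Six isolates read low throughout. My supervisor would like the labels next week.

Most people would first repeat the matched assay and accept whatever stays low. But that would only show me the same point in growth again. In Brachyspira hyodysenteriae, an isolate can look weak on plates and in thin broth cultures, then match a strong strain once denser. I don't know whether my six do this, so I need a later harvest.

I'll pick early and late densities from pilot growth curves, since the Brachyspira values of OD600 0.25 and 0.55 may not transfer. At each, I'll test independent cultures beside matched strong and weak controls. Using sterile broth and detergent wells, I'll calculate percentage lysis as 100 × (sample − broth)/(detergent − broth), diluting if it saturates.

I'll compare with the strong control within each density, adjusting for multiple tests and judging gaps against control scatter. Only isolates clearly lower both times get called weak. Any that catch up become strong in capacity, flagged as density dependent. I'll start with those unrelated to the other weak candidates. For now, all six are unresolved.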